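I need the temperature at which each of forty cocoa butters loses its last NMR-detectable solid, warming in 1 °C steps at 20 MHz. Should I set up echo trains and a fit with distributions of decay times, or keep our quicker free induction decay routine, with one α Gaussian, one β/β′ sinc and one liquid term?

Your routine allows each phase only one shape, and an overly stiff model tends to pass its errors to whichever terms can take them. In partly melted cocoa butter, this fit can report plenty of α where none exists, and even name the wrong dominant polymorph, probably because the Gaussian picks up what the sinc leaves behind. That may well happen during your ramp.

However, it would only change the label on signal that is solid either way. You are asking when the rapidly decaying signal disappears altogether, and once the crystals have melted, neither solid term has anything to claim.

Keep the quicker routine. Equilibrate at each step, add the two solid amplitudes, and report the first temperature at which their sum is indistinguishable from that of a fully melted tube.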